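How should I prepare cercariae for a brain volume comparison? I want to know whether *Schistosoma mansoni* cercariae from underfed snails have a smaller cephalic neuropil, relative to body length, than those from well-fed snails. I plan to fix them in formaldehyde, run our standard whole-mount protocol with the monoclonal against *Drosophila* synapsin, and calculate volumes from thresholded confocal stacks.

**Best answer:** Leave out any Proteinase K treatment. It impairs synapsin staining in cercariae, so your threshold could miss real neuropil. The enzyme probably digests the epitope, although the accompanying SDS or post-fixation could be responsible.

Fix both groups for 2 hours in 4% formaldehyde in artificial pond water, then permeabilize for 20 minutes in PBS with 1% SDS, without post-fixing. Rinse, block and apply your primary. Follow with peroxidase-conjugated secondary (1:100, 2 hours, room temperature), a 2-hour wash and fluorescein tyramide (1:50). Measure your volumes from these undigested animals.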